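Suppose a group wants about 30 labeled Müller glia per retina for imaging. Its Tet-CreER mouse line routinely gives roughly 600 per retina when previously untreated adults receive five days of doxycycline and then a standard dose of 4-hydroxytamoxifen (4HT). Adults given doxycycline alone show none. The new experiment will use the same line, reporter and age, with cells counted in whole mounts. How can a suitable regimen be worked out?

Most people would keep the short pretreatment and lower the 4HT, and here that is correct. The reason follows from how a cell becomes labeled.

Doxycycline must first induce CreER, and 4HT must then enable it to recombine the reporter. The expected count is therefore N × f × p, where N is the number of target cells, f is the fraction with enough CreER, and p is the chance that such a cell recombines at the chosen dose.

Titrating 4HT changes p, which is useful only if the system can be induced on the chosen schedule. That condition fails for retinal ganglion cells with rtTA and Tet-responsive CreER at Rosa26 when doxycycline starts after about embryonic day 5. Few or no cells label, even at high 4HT.

This line already gives 600 cells after an adult start, in the same tissue with the same reporter. Late induction plainly works, and only p needs to fall, by about twentyfold. Since p need not be proportional to dose, the dose must be found by counting.

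Keep the five-day pretreatment and the doxycycline-only controls, test decreasing 4HT doses, and choose the one nearest 30 cells.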